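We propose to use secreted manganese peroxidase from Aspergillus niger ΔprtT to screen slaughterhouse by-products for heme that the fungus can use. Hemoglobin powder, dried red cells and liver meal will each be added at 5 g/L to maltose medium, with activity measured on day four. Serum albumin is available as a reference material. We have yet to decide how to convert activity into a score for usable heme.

Review: The proposal reads one minor constituent from the response to a whole material. Wherever the rest of a material can evoke that response, a blank lacking all of it will make specific activity appear too large. Cytometrists meet this when mast cells bind antibodies indiscriminately, probably through their granules: omitting the antibodies conceals the binding, and the cells are assigned to the wrong lineage. All three by-products are rich in protein, so they could score highly without supplying any useful heme.

Subtracting the albumin response would not repair the score, as albumin yields only a small share of hemoglobin's effect. Soy protein and skim milk, which lack heme, can yield all of it even in this host, and hemin may have no effect. Published experience is mixed, so I request a pilot. Compare hemoglobin with 5 g/L soy and 7.5 g/L milk at matched doses, and test fresh hemin alone and on top of each protein. Divide each protein's gain over unsupplemented medium by hemoglobin's gain. If the ratio approaches or exceeds one and hemin adds nothing, do not score these activities as usable heme.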